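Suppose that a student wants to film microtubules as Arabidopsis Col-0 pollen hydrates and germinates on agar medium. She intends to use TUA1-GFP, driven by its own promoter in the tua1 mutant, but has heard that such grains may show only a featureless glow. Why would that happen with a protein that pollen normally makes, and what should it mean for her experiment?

The cause is unsettled, although the effect is easy to describe. In Arabidopsis grains in vitro, fluorescent TUA1, TUB1, TUB4 and TUB9 give mostly weak or diffuse signal, even from native promoters in the matching mutants. Antibody staining reveals filaments at the same stage, so the glow does not mean that microtubules are absent. Exchanging C-terminal GFP for N-terminal mScarlet does not cure it, and LAT52-driven mCherry-EB1 fusions also fail to mark microtubules.

The student can proceed without an explanation. The microtubule-binding domain of MAP4, expressed as LAT52::mCherry-MBD, labels both hydrated grains and tubes, and a moderately fluorescent homozygous line germinates and grows normally.

Because laboratories differ in their results with these reporters, she should examine two or three lines of each construct after 10 to 30 minutes of hydration and 2 hours of growth. Genuine microtubules disappear after 15 minutes in 1.5 μM oryzalin and survive in DMSO. Unless TUA1-GFP shows such filaments at both stages, she should make her films with a verified MBD line.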